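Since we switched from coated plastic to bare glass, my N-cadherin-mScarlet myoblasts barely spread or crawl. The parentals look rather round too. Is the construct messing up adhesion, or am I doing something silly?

It's most likely the bare glass, since the parentals are rounding up too. Myoblasts spread and crawl using integrins, and uncoated glass gives them little matrix to grip.

Coat the glass with whatever you used on the plastic. Otherwise, try fibronectin at 10 micrograms per mL in PBS for an hour at 37°C, or laminin at 10 to 20 micrograms per mL for two hours, which often gives better motility with primary myoblasts. Rinse gently, don't let it dry, and allow the cells to settle overnight before filming.

To check, plate both lines on bare glass, coated glass and the old plastic, and compare spreading after two to four hours. Seed sparsely so that cell contacts don't confuse the result. If both recover on coated glass, you're done. If they only spread on plastic, plasma-clean or acid-wash the glass before coating, or use coated polymer coverslip dishes, which image well. If both are round everywhere, check trypsinization, medium and mycoplasma.

I'd only suspect the construct if the tagged cells still lag where the parentals do well, and would then sort for lower expression.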